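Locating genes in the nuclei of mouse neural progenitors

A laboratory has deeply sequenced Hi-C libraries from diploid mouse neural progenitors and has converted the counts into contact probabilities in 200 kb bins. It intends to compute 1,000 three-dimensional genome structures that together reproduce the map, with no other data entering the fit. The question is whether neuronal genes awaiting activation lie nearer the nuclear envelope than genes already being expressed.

Keep interchromosomal contacts down to a probability of about 0.002, and set the intrachromosomal cutoff separately. A contact of probability p appears in about S × p of S structures, so this retains contacts found in just two of the thousand. Each looks negligible, but they are so numerous that together they position the chromosomes. Cutting at 0.01, or even 0.008, distorts radial positions and weakens A/B compartment segregation.

Introduce contacts in stages, from frequent to rare. Within each stage, alternate between assigning contacts to structures and optimizing coordinates until convergence. Repeat the build independently. If radial profiles or compartment segregation differ more between the last cutoffs than between runs, they still depend on the cutoff. Having few violated restraints is no reason to stop early, because omitted contacts cannot register as violations.

The value 0.002 rests on idealized simulations, with lower cutoffs and ligation noise unexamined. Check the predicted gene positions against lamin DamID or imaging that you did not fit. For another bin size, population size or modeling method, recalibrate by rebuilding a known population from its simulated map.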